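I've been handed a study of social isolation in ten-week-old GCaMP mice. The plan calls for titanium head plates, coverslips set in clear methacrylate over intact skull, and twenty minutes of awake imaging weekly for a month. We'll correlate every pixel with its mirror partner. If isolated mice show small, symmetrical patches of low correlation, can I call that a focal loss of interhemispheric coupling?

What bothers me is that part of the optical path sets on its own schedule. Once a material like that is mixed, the time for repairs is running out, and any bubble or drying mark left at the end is permanent.

A flaw in our methacrylate would degrade the signal on one side. Since both members of a mirror pair share one correlation, the map would show a dip on both sides. Symmetry would therefore prove nothing, and a few unlucky windows could make isolation seem to disconnect the cortex.

Reports differ, and practiced groups use these cements for months, so I'll check ours for black patches in speckle maps on surgery day and weekly. Obscured pixels and their partners must go before I interpret anything.

To lose fewer pairs, I'll propose NOA61 optical adhesive, which won't harden until I apply UV. It needs no skull pretreatment. I'll place a small central drop, lower a 10 mm coverslip, fill the edge gaps, and chase out every bubble under the microscope. When the field is clean, I'll shield the eyes and cure just until solid.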